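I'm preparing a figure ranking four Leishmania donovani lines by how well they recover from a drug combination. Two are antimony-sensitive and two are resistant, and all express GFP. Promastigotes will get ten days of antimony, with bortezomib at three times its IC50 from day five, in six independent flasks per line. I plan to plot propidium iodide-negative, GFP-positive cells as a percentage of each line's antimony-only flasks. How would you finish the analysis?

Sorting those percentages could turn your ranking upside down. On this regimen, sensitive lines can stain nearly like their controls yet mostly fail to regrow within three weeks, whereas resistant lines with hardly any viable cells grow back. Wash all six flasks per line, plus controls, into drug-free medium at 26 °C. Note absolute viable counts and check weekly for motile promastigotes. Keep negative flasks for six to eight weeks to catch latecomers. Rank the lines by flasks regrown out of six at day 21, with the final tally shown alongside.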